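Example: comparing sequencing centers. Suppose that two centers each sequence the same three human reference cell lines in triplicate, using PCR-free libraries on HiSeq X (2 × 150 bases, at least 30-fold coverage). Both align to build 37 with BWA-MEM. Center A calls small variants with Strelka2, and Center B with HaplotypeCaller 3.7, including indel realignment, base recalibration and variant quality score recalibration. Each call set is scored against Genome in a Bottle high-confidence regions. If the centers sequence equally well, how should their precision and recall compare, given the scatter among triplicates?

If I imagine wrongly concluding that one center sequences better, despite good coverage and tight triplicates, I look for something that every replicate at a center shares. That is the variant calling. Triplicates capture library and run variation, but a caller repeats its characteristic errors each time, and using the same truth set doesn't cancel them.

Could that be large enough to matter? It only has to exceed the replicate scatter, which for PCR-free genomes at this depth I'd roughly put at a tenth of a percentage point or less for SNVs, and somewhat more for indels. Strelka2 and HaplotypeCaller model errors and filter differently, and variant quality score recalibration deliberately discards some true variants according to the tranche chosen. Gaps of roughly tenths of a point to a point or more are plausible. High-confidence regions reduce those gaps, but they also reduce the scatter.

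So I expect equally good centers to show a consistent offset beyond their triplicate scatter, probably favoring Center A overall, although the direction for each metric depends on filtering. That offset would not establish better sequencing. I'd downsample both centers' reads to equal depth, run them through one identical pipeline, and score SNVs and indels separately. Only then would I expect agreement within roughly the replicate scatter.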